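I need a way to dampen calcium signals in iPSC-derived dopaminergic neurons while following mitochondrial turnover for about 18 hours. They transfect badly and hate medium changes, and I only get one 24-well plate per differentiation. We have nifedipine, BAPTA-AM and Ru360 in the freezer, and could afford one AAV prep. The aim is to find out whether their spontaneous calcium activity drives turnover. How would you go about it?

I'd use nifedipine and spend the AAV on mt-Keima, which reports mitochondrial delivery to lysosomes. Nifedipine needs only one addition, whereas BAPTA-AM needs washing and is poorly tolerated over 18 hours. BAPTA-AM may also slow autophagy as a whole, so you would need extra wells for an LC3 flux check to interpret it. Ru360 enters cells unreliably and targets mitochondrial uptake, which is a different question.

Use a synapsin promoter and a capsid known to work in your neurons, transducing during a routine feed two weeks ahead. On the day, add nifedipine to 5 µM from a 10× dilution in conditioned medium, keeping DMSO at or below 0.1%. It is light sensitive, so image sparingly, at perhaps 0, 6 and 18 hours.

I'd allocate five wells each to vehicle, nifedipine and 0.5 to 1 µM tetrodotoxin if you can get it, since firing can continue despite L-type blockade. Use three for 100 nM bafilomycin over the final few hours to validate the signal, and six for Fluo-4 checks that the activity is suppressed early and at 18 hours. Test that first, and if nifedipine barely dampens it, make tetrodotoxin your main treatment.

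Score the change in acidic mitochondrial fraction in the same fields, then fix and stain for TH. Repeat over three differentiations. A reduction with both drugs supports calcium activity driving turnover, while a reduction with tetrodotoxin alone suggests other channels or firing itself. Basal mitophagy is slow, so check that vehicle wells change measurably before trusting a negative.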